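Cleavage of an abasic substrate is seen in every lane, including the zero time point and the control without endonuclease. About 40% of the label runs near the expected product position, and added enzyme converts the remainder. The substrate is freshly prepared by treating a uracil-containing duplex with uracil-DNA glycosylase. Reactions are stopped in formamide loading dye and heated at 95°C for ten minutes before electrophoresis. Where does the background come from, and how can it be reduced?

The background almost certainly comes from the ten minutes at 95°C. Natural abasic sites undergo beta-elimination when heated, giving a fragment that runs close to the endonuclease product.

- Reduce the sites before heating. After the enzyme reaction, add freshly dissolved sodium borohydride to about 100 mM, leave for 30 minutes on ice, then desalt or ethanol precipitate before adding dye. Open tubes carefully because hydrogen is released.
- For a simpler fix, stop with formamide and EDTA and load unheated, or after two or three minutes at 50 to 60°C. Use a warm urea gel to keep the strands apart.
- If background persists, suspect cleavage during preparation. Use HEPES near pH 7.5 instead of Tris, avoid polyamines, keep the substrate on ice and skip any heat inactivation of the glycosylase.

To tell these apart, split one no-endonuclease sample three ways: unheated, heated as usual, and reduced then heated. Cleavage only in the second confirms the heating step, while cleavage in all three points to earlier damage. Include the uracil duplex without glycosylase to check the starting oligo.

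If you only need to measure hydrolytic AP endonuclease activity, a tetrahydrofuran substrate avoids the problem altogether. Keep the natural site for AP lyases, which cannot cut tetrahydrofuran or reduced sites.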